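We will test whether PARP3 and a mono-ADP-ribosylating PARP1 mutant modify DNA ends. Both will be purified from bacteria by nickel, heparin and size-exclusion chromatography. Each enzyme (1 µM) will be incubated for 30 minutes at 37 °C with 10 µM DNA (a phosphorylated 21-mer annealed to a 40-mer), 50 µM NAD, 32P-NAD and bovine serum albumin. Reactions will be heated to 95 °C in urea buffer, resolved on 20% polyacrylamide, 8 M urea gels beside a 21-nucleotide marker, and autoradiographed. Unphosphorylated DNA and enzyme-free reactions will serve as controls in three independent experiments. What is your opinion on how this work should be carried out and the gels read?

Let's draw the gel and ask where each radioactive species goes. Unused NAD and free ADP-ribose are small and should run well away from the oligonucleotide, with the enzyme-free lane locating NAD and its impurities. A 21-mer carrying one ADP-ribose gains about 540 Da, so we expect it slightly above the unmodified strand, by roughly one to a few nucleotides.

Now, both enzymes label themselves, and might label albumin or a contaminant. Could we mistake that for DNA? The unphosphorylated control does not settle this alone, because phosphorylated ends can also stimulate automodification, particularly with PARP3. But these proteins are roughly 60 to 115 kDa, against about 7 kDa for our strand, and have far less charge for their mass. In a 20% urea gel they will stay in or near the wells. To fool us, we would need a small, strongly labelled peptide that survived three columns and happened to run just above the 21-mer. That is unlikely. A proteinase K lane would be an easy confirmation, though the reading does not hinge on it.

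Could heating destroy the product? An ADP-ribose attached to a terminal phosphate may suffer some hydrolysis with prolonged heating, but a brief denaturation is unlikely to erase it. We keep that step to a few minutes, and any loss would weaken a real band rather than create one.

So we run the experiment as planned, ideally using the same phosphorylated 21-mer as the marker. We read a discrete band just above it, requiring both enzyme and terminal phosphate, as ADP-ribosylation of the phosphorylated DNA end. We treat label at the wells as protein and leave it out of the DNA measurement. If the DNA band is absent but protein labelling is present, the enzyme was active but did not detectably modify this substrate.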